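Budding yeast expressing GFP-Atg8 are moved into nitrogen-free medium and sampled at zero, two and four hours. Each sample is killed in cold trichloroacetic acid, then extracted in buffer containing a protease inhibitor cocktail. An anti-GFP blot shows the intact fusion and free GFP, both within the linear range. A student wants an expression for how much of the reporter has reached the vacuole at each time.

Divide free GFP by total GFP signal in each lane. Vacuolar digestion converts each delivered fusion into one comparatively stable GFP, so free signal F represents processed reporter and intact signal U represents the remainder. The delivered fraction is therefore approximately F/(F + U).

When living cells sit in a lysosomal inhibitor, side effects can add nonautophagic signal, and an autophagy-null strain must set the maximum exposure. Here the inhibitors meet only dead cells, so there is no treatment window to calibrate. Compare the fractions across times as usual.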